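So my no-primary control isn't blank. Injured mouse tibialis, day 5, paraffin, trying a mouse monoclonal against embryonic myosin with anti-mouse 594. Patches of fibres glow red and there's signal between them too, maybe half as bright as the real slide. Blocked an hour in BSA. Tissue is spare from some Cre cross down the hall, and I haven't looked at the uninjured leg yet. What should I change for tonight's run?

Add a mouse-on-mouse block. Your secondary is most likely binding endogenous IgG, which fills necrotic fibres and the interstitium after injury, and BSA won't prevent that.

After retrieval, block with 5% serum from the secondary's host, then apply unconjugated anti-mouse IgG Fab fragments at about 0.1 mg/mL for an hour at room temperature. Wash well before adding the primary overnight at 4°C. A commercial mouse-on-mouse reagent also works. If your clone is F1.652 or BF-G6, both IgG1, use an IgG1-specific secondary, which ignores much of the tissue IgG and is worth borrowing even if you can't find a block tonight.

First, dewax a spare section and look at it without antibodies. If it's dark, the secondary is responsible. Signal in both green and red suggests autofluorescence, which 0.1% Sudan Black B in 70% ethanol for 10 minutes after staining should reduce. Red alone raises the possibility of a reporter, so ask whether that cross carries tdTomato. In either case, switch to 647, skipping Sudan Black if you do because it adds far-red background.

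Include no-primary slides with and without the new block, plus the uninjured leg. Real signal should be in small, centrally nucleated fibres. If background persists, use a directly conjugated primary.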